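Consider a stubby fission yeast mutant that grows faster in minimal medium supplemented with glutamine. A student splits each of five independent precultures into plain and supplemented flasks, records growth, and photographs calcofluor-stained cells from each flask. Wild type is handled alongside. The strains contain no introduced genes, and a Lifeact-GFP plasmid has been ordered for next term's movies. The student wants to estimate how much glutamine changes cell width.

The estimator follows from listing what contributes to a measured width.

1. Write the mean width in an untreated flask as U = W + D + b + e. Here W is wild-type width, D is the mutant's excess width, b is a shift shared by flasks from one preculture, and e is flask-level noise.

2. Let the supplement remove an amount R of that excess. The treated flask then gives T = W + D − R + b + e′.

3. Subtract to obtain U − T = R + (e − e′). The baseline and the preculture shift cancel, leaving the desired effect plus noise.

4. Ask whether the means of observation could have changed R. This can happen when cells express Lifeact-GFP, which alters actin dynamics and may partly correct shape. With less defect left to remove, the observed rescue can become R − M, where M is masking. Subtraction does not cancel M, so such experiments need matched strains with and without the reporter.

5. Apply that condition here. The photographed strains contain no introduced genes, and calcofluor was applied after the cells had grown. The plasmid played no part in these cultures. M is therefore zero, and the ordinary paired difference estimates R directly.

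6. Calculate d = U − T for each of the five precultures, using width at the septum. Find the mean and standard deviation s of those differences. The 95% confidence interval is mean(d) ± 2.78 × s/√5, using the t distribution with four degrees of freedom. Cells from one flask are not independent replicates.

7. Compare the interval with D, estimated as untreated mutant width minus wild-type width. An interval above zero supports narrowing. An interval that spans zero and is tight relative to D shows that glutamine improves growth with little effect on width. A wide interval is inconclusive.

The student can report this estimate from the photographs already in hand.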